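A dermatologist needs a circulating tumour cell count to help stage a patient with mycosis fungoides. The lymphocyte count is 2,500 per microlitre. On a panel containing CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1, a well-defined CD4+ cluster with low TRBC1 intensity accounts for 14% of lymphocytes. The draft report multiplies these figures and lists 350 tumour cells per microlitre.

Staining for TRBC1 alone frequently produces dim clusters in people who have no T-cell malignancy, so dimness cannot establish that cells are clonal.

**1. Can the figure of 350 be used for staging?**

It cannot yet be used. The multiplication assumes that every cell in the cluster is tumour, and an artefact could lead to overstaging. The subset should be reported as indeterminate for clonality, which leaves blood involvement open.

**2. What would show that there is a clone to count?**

Remove γδ cells and look for a population defined without TRBC1, such as CD4+ cells lacking CD7 or CD26. Measure TRBC1 and TRBC2 in the same tube on at least 200 of those cells, confirming that normal T-cells split cleanly. A TRBC2-to-TRBC1 ratio outside 0.18 to 5.7 indicates restriction.

**3. How should the count then be obtained?**

If the population is restricted and its phenotype fits the patient's lymphoma, multiply its fraction of lymphocytes by that sample's absolute lymphocyte count. A population showing a normal mixture of isoforms should not be counted as tumour.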